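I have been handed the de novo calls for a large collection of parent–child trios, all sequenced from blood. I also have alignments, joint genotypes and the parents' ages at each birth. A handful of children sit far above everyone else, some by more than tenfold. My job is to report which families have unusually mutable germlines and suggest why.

A call gets into this table when the child's reads show an allele and the parents' reads don't. That can mean a new mutation. It can also mean that most of a parent's blood descends from a cell that deleted the segment carrying the allele. The germline keeps it, the child inherits it, and the surviving copy supplies enough parental coverage to satisfy the filter.

So resequencing the children won't help me. Either way I'd see true heterozygotes, present in other tissues and phasing to one side.

I'll define my shortlist with negative binomial regression on an identity link, taking the mean as b0 + b1 × father's age + b2 × mother's age. With N families, studentized residuals go against t on N − 3 degrees of freedom, at P < 0.05/N.

What matters most is a position plot for every shortlisted child, because a lost segment can only generate calls inside itself. Counts near a thousand make me especially wary, but too few cases are known to set a cutoff, so I'll plot them all.

Wherever calls bunch up, I'll compare each parent's heterozygous-to-homozygous ratio with the other samples. I'd expect one parent to show both depleted heterozygosity and a trickle of alternate reads, so I need the failed calls as well. A coverage drop would favour deletion over copy-neutral loss. For doubtful cases I'll request a second parental tissue, expecting heterozygosity, and look for the alleles in population databases, provided nobody filtered out common ones.

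Next I'll mask the segment. An age-appropriate remainder leaves no germline excess to report. I'll rerun the regression without artifactual or low-quality families, since they may be obscuring subtler outliers.

That leaves the genome-wide excesses. If one parent contributes significantly too much, given a normal paternal share around 77%, I'll examine signatures, chemotherapy before conception and biallelic repair defects. Even contributions with surplus allele fractions under 0.4 would point me to postzygotic events, perhaps a clone in the child's blood.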